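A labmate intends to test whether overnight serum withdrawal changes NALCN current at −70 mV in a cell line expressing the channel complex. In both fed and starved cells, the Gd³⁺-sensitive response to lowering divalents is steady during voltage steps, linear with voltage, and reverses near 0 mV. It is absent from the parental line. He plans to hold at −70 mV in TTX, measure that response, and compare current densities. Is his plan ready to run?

His plan is sound. A reading at rest becomes misleading when the response is mixed, as it is in cultured mouse neocortical neurons. There it reverses near −60 mV and includes outward current that activates and inactivates, which may mask NALCN. Such a response calls for an estimate scaled from a more negative voltage.

His cells give a straight line through about 0 mV, with no time dependence, under both conditions being compared. That is the case in which measuring at rest is appropriate. Scaling from −100 mV would simply return the same number. The lack of a response in parental cells also gives genetic support for assigning it to the expressed channel.

For each cell, he should take the low-minus-normal holding current, subtract the same difference in Gd³⁺, and divide by capacitance. He should watch seal stability as usual, because leak through a weak seal also increases in low calcium and is blocked by Gd³⁺. He can go ahead at −70 mV and compare the groups directly.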